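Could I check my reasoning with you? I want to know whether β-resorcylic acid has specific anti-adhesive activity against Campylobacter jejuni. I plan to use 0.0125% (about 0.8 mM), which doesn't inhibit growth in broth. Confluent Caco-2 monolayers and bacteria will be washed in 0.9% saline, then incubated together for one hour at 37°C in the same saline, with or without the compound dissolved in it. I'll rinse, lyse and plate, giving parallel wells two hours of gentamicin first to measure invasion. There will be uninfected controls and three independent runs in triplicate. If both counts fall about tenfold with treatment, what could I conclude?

Your growth check was done in broth, which buffers added acid, but your assay uses saline, which has essentially no buffering. β-Resorcylic acid has a pKa of roughly 3.2, so 0.8 mM should bring saline to about pH 3.4. The monolayer will neutralize some of that, but the treated wells will probably remain much more acidic than the controls.

That is large enough to matter. C. jejuni loses motility and viability at such a pH, and the undissociated acid can enter the bacteria and acidify their cytoplasm. An hour could readily cost you tenfold in recoverable counts. The acid may also injure the Caco-2 cells, which could then rinse away with their attached bacteria. Either effect would lower both counts together.

You therefore couldn't conclude that there is specific anti-adhesive activity. Acid injury is the likeliest explanation, and the matching fall in invasion gives no evidence of a separate effect on entry. Measure the pH of your solution, then repeat in HEPES-buffered HBSS or medium, adjusted to pH 7.4 after adding the compound. Confirm bacterial viability and monolayer integrity after the same one-hour exposure. A reduction that persists with both intact would support an anti-adhesive effect.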